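When you insert a sequence into a piRNA cluster to test what its small RNAs do, it is natural to keep the transformation marker, confirm overexpression by sequencing, and trust the phenotype. This can give a false negative. In Drosophila melanogaster, three Responder (Rsp) satellite monomers inserted with 3xP3-DsRed into cluster 38C1 of the drive-sensitive Iso1 chromosome raise Rsp small RNAs in testes of the assayed genotype, yet leave Segregation Distorter (SD) drive unchanged. Once the marker is excised, the same insertion significantly weakens drive by the SD-Mad haplotype, with less than twofold overexpression. The marker cassette masks the effect.

How it does so isn't established. Its strong euchromatic promoter may change how the cluster's transcripts are made or routed, yielding small RNAs that are counted but inactive, though another part of the cassette could be responsible.

Flank the marker with loxP sites, excise it with Cre, and confirm by PCR that the marker is gone and the insert remains. To check for background changes from the Cre crosses, score two or three independent excision lines alongside the marked allele and a Cre-exposed parental chromosome in one matched background. Include a marker-free empty insertion too, since the Rsp insertion lowers the host cluster's output by about a fifth.

Masking is known for this construct, site and phenotype. Excision is also the place to start with other markers and clusters, while whether ordinary euchromatic transgenes share the problem isn't established. A marked allele remains usable in an assay where it matches its excised version. Excision reveals no effect on SD-5, a haplotype that does not deplete Rsp small RNAs, so test several haplotypes and restrict any marker-free null to the dose and haplotype tested.

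Corroborate by raising the RNAs from their native locus. Kipferl knockout weakens SD-Mad drive and roughly doubles testis Rsp transcripts by RT-qPCR, which does not show that small RNAs rise. The knockout also affects other repeats and mildly weakens SD-5, so it cannot stand alone. Rsp and 1.688 satellite piRNAs rise in mutant ovaries but show no consistent rise in testes, where a modest one is neither shown nor excluded. Count Kipferl loss as corroboration only after replicated sequencing confirms that it raises the small RNAs in testes of your assayed genotype.

If a marked cluster insertion gives no phenotype, excise the marker and retest before interpreting the null, even when sequencing shows that its small RNAs are overexpressed.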